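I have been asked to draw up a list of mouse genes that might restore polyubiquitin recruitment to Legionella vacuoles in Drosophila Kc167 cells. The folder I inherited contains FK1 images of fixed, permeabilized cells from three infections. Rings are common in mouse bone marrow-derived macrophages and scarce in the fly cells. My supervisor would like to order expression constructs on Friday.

A ring is countable only when it stands out from the cytosol, and FK1 stains polyubiquitin there too. Before choosing genes, I need to know whether anything needs restoring. Three infections would simply repeat any visibility bias.

Intact mouse macrophages and U937 cells usually work, giving roughly 55–80% positive vacuoles. Labs disagree about masking in U937, and it remains unconfirmed in Kc167, so I must check ours.

First I'll compare wild type with dotA in intact cells of both types, using identical, unsaturated settings. Clear separation means I can score them directly.

If bright cytosol swamps wild type, I'll record recruitment as not reliably assessable. Then I'll gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, pellet the nuclei, and spin the supernatant onto coated coverslips for fixing and staining. I'll score at least 100 membrane-marked vacuoles per replicate, checking that the mouse rate holds and dotA stays negative.

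A gap that closes points to masking. If it persists, I'll examine timing, membrane damage, ubiquitination and selective vacuole loss. The constructs can wait.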